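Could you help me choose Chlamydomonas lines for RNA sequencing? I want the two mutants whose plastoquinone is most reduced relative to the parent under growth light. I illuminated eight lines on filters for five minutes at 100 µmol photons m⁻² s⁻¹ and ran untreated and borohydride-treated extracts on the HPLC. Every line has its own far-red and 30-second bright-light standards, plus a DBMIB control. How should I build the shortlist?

Build it from the share of total plastoquinone that is reduced. For each extract, divide the untreated plastoquinol peak by the borohydride-treated peak to obtain F. Rank the mutants by their difference from the parent in F, with uncertainty from independent cultures.

Next, list each line's far-red value, F_ox, and bright-light value, F_red, and add the index 100 × (F − F_ox)/(F_red − F_ox). Let it run past 100%. Your treatment can reduce roughly two-thirds of the total while the brief standard reaches roughly half, even when DBMIB confirms that standard. Capping could therefore tie the parent with your best candidates, and rejecting high scores could eliminate them.

The index alone also makes a poor ranking, since a line can score highly just because its standards lie close together. Carry their errors through the calculation.

Before paying for sequencing, run a time course on the finalists and parent, including total plastoquinone per cell. Slow exchange with stored quinone is the likely but unproven cause of overshoot, so a high rank need not mean more reduced thylakoids.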